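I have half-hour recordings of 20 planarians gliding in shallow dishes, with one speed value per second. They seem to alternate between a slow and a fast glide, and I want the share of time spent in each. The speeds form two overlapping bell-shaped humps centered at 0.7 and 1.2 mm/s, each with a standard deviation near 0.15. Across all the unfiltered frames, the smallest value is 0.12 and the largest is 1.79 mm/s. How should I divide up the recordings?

The usual approach is a two-state hidden Markov model with Gaussian emissions, and its weakness is sensitivity to outliers. When a track contains jumps far from both state means, the Gaussian tails favor one state so strongly that a lone frame forces a switch. Such tracks call for Student's t emissions, a shared covariance and a fixed switching penalty.

Your recordings do not contain those jumps. Both humps are bell-shaped, and the most extreme of your 36,000 unfiltered values lie about four standard deviations from the nearer center. That is what Gaussian scatter produces in a sample this large, so go ahead with the ordinary model.

1. Keep the speeds in their original units, since there is no skew to correct. Treat each animal as a separate sequence.
2. Give state k the emission density exp[−(x−μₖ)²/(2σₖ²)]/(σₖ√(2π)). Start the means at 0.7 and 1.2 mm/s and both standard deviations at 0.15.
3. Start with equal state probabilities and a small switching probability, such as 0.01 per frame.
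4. Run forward-backward to obtain the probability of each state at every second.
5. Update the means and variances as posterior-weighted moments, and update the transition probabilities from the expected transition counts. Repeat until the likelihood stops improving.
6. Try a few other starting values to confirm that they reach the same solution.
7. Average the fast-state probability over each recording to obtain that animal's share of fast gliding. Calculate uncertainty across the 20 animals, because neighboring frames are not independent replicates.

The model is preferable to a simple speed cutoff because it uses neighboring frames to resolve values where the humps overlap. Finish by watching a few labeled stretches of video. Also fit the animals individually, so that you can tell a planarian that glides faster overall from one that spends longer in the fast state.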